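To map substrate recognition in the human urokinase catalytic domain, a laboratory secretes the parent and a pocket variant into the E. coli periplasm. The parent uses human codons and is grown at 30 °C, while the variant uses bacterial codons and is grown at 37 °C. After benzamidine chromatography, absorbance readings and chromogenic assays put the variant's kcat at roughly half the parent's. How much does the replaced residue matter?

Let q be a preparation's activity relative to flawless enzyme. Then Vmax/[total enzyme] = q × kcat, so the measured variant-to-parent ratio is the true ratio multiplied by q(variant)/q(parent).

Binding benzamidine does not guarantee q = 1. Codon choice and growth temperature may change q severalfold, enough to explain this halving.

To remove their contribution, mutate the parent's own gene, express both at the same temperature, and compare replicate preparations before crediting the residue. This sensitivity is sparsely documented, so test it by preparing the parent under both original conditions.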